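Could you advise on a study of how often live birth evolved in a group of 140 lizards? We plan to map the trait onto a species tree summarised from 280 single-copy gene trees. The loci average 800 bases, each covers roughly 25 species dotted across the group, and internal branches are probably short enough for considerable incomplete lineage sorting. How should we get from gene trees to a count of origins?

Before thinking about the trait, look at how little of the group any one input sees. Methods for combining partial views can swap places in accuracy as those views shrink, so advice based on well-filled datasets may not carry over.

Your genes each lack about 82% of the lizards. The natural choice, hybrid weighted ASTRAL, outperforms unweighted ASTRAL-III when 20–60% are randomly missing, but the order can reverse at 80%. That finding is unexplained and rests on limited simulation. For you, a less accurate tree could split one live-bearing clade into two apparent origins, or merge origins that were separate.

Let both the amount and the arrangement of the gaps choose the method. Genes confined to clades would call for support-weighted ASTRID. Yours are scattered and very sparse, so give the original gene trees to Asteroid, unweighted ASTER and ASTRAL-III. Asteroid is usually the most accurate of these three. ASTRAL-III should be comparable to ASTER at your coverage, but can drop well behind if filtering takes you above 90% missing. Map live birth onto all three trees, and if the counts differ, report the range along with the conflicting clades responsible.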